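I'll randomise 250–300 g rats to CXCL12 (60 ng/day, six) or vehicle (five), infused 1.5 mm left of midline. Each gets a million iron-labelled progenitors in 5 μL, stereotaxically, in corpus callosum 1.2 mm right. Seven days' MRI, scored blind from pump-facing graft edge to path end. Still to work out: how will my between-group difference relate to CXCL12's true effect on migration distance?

Consider what one of your progenitors goes through. It waits in the syringe, is pushed into the corpus callosum, and settles about 2.7 mm from the infusion site, or nearer if the fluid carries it along the fibres. Its landing point affects both its route and the gradient it senses, so a consistent placement difference between groups could mimic a CXCL12 effect. But you use the same coordinates in randomised rats of similar size. Placement errors of roughly a few tenths of a millimetre should add scatter without favouring either group, and measuring from the graft edge removes much of the variation in initial spread.

Over the following days, the cell recovers, attaches and crawls along the tract. It meets injury signals from the needle and cannula in both groups, so your comparison isolates what the infused CXCL12 adds. If it reached the source it would have little reason to continue, capping the distance. However, it probably has roughly 1.5 to 2 mm available beyond the graft edge, requiring a sustained 200 to 300 μm daily. That is brisk for a freshly grafted population, and you would see paths ending at the cannula if it happened.

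At imaging, the cell must still carry its iron. A few divisions should leave a well-labelled group of cells visible. If it dies, macrophages may inherit the label, but most of that debris should stay near the graft. To distort your endpoint, they would have to carry it beyond the migrating front, which is less likely and can be checked in terminal sections.

Your between-group difference should therefore be a fair estimate of the true effect of this CXCL12 infusion on seven-day migration distance, with no substantial built-in inflation or reduction. It may fall on either side by chance, and it describes the advance of the MRI-detectable front, which will exceed that of the average cell.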